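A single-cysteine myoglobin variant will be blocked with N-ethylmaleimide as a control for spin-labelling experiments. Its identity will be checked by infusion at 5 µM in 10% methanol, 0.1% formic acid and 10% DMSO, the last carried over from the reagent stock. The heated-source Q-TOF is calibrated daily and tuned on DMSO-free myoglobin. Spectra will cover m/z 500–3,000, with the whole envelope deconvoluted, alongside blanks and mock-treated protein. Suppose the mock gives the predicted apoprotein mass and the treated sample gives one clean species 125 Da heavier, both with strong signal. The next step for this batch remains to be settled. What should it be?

The purpose of the check is to establish that the protein carries one blocking group and that little free cysteine remains. Addition of N-ethylmaleimide to a thiol contributes 125 Da, so the observed shift is the expected one. Acidic electrospray conditions release the noncovalently bound haem, which makes the apoprotein the correct reference and implies no fault in the stock.

The most unusual feature of the measurement is the 10% DMSO, which was absent during tuning. Being less volatile than water or methanol, it concentrates in evaporating droplets and can shift the charge distribution or alter signal strength. That would matter if folding were being inferred from the envelope, or if a single charge state were being quantified. Here the whole envelope is deconvoluted over a wide range, and a change in charge leaves the neutral mass unchanged. The strong signal and correct mock mass show that the method is working adequately.

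Solvent chemistry also fails to offer a competing explanation. Retained DMSO would add multiples of 78 Da, oxidation would add multiples of 16 Da, and hydrolysis of the attached succinimide would give a total shift of 143 Da. All are readily distinguished from 125 Da on a calibrated Q-TOF, and none appears in the stated result.

Intact mass does not locate the modification, and maleimides can react with amines. However, the thiol is far more reactive under ordinary blocking conditions. Labelling spread across myoglobin's many lysines would produce a mixture of unmodified, singly and multiply modified molecules. One clean addition to a protein with one cysteine is therefore strong evidence for the intended product, and peptide mapping would be very unlikely to alter that conclusion.

The batch should be accepted as blocked and taken forward as the spin-labelling control. Confidence in this assignment is high, and neither a DMSO-free repeat nor retuning is warranted.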